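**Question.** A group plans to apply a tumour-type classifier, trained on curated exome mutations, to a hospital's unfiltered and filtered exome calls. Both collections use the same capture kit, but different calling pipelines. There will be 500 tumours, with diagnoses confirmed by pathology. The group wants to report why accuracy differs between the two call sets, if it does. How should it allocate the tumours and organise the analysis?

**Model answer.** Unequal target regions would be the usual concern, but the shared kit removes it.

The important feature is that one processing method supplies the errors in every sample. Such errors may repeat, and repetition probably biases a model more than scattered mistakes do. Here the pipeline could keep miscalling one substitution in one context. A single pooled comparison would conceal this, inviting the conclusion that no individual correction could help much.

In whole genomes, deleting one context-specific artefact can recover around four-fifths of the loss. That estimate is thinly supported and may not transfer to exomes, so the design should test for concentrated damage.

Split the tumours beforehand into discovery and confirmation sets, balanced by diagnosis. In the first, find trinucleotide classes overrepresented among failed calls across unrelated cancers, examine their repeat context, and rescore after removing each separately. Express each gain as a share of the filtered-minus-unfiltered gap. In the second, test only the leading candidate, alongside a control that removes equally many other failed calls. A dominant artefact should clearly beat that control. If none emerges, remove classes cumulatively.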